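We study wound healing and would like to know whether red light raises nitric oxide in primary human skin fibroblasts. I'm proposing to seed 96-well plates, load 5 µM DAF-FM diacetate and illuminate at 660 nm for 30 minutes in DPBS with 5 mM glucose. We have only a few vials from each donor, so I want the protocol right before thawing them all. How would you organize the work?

Spend your first plate on the fuel in the buffer. In hTERT-RPE retinal cells given 2.88 J/cm² at 635 nm, fuel decides the direction of the DAF-FM response. Expect those cells to gain about 15% with 8 mM pyruvate, show nothing without substrate, and lose about 20% an hour later with 8 mM succinate. It is an open question whether fibroblasts at 660 nm behave that way, and how glucose compares. A flat result in glucose alone therefore couldn't tell you that your cells are unresponsive.

1. Prepare three versions of DPBS, containing 8 mM sodium pyruvate, no substrate or your 5 mM glucose. Treat pyruvate as the default until you have results.
2. Seed one donor's cells evenly on a single plate and load them identically. Assign replicate illuminated and foil-covered wells to each buffer.
3. Add cell-free wells for each buffer, both illuminated and covered. These need free DAF-FM, since the diacetate becomes responsive only after cellular esterases act on it.
4. Measure as soon as illumination ends and again after an hour.
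5. Within each buffer, calculate illuminated minus covered, and divide by covered for the fractional change. Look at both figures. In the retinal cells, baseline fluorescence is three to six times lower with no substrate or succinate than with pyruvate, and a low baseline inflates small shifts.
6. Accept an effect only when covered replicates agree well and the raw difference clearly exceeds their spread.

If no buffer gives an increase, check dye loading and the delivered light dose before thawing more cells. If the cell-free wells shift similarly, you need an independent NO assay, and you will want one anyway before claiming that NO itself rises.

If glucose gives an increase that requires cells, keep glucose for all your donors. If only pyruvate does, run them in pyruvate.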